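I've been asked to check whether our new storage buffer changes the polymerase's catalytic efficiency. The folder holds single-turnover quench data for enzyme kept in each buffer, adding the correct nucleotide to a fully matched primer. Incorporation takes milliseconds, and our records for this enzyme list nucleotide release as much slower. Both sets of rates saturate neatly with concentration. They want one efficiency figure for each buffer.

Could the midpoints mislead me? In slow reactions such as mismatch extension, it is tempting to read the midpoint as the net Kd, although it can be severalfold higher, possibly because a second nucleotide accelerates chemistry. That claim would need a separate binding measurement. Here, however, chemistry outruns release, so the midpoint is simply a Km, and efficiency requires no affinity anyway. I'll fit rate = kpol[N]/(Km + [N]) against nucleotide concentration as usual, then compare kpol/Km between the buffers, with uncertainties.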